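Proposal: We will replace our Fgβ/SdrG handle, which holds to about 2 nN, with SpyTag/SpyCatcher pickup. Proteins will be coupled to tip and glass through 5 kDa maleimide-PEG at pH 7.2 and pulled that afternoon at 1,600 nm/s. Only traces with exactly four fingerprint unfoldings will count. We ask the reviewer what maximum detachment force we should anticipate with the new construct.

Review: Multiple tethers are the usual objection, but the fingerprint requirement deals with them. My concern is that a connection that lets go is being exchanged for one that cannot, which changes what its neighbours experience. If a part toughens under loads that it survives, repeated use quietly improves it. Break the assembly on first use, and that benefit is lost.

Here SdrG releases and leaves the anchors, especially those on the tip, to be stretched again. Each Spy tether instead goes to failure on anchors that have never been loaded. Forecasting 2 nN or more would therefore probably overstate the available range.

The applicants should expect covalent pickup to lower their maximum. The likely reason is that a fresh maleimide-thiol adduct has a relatively weak, closed succinimide ring, and that repeated stretching promotes hydrolysis to a stronger, open form. A single pull leaves little opportunity for this. There is no general figure for the drop, so I request a pilot with both handles, comparing medians and upper percentiles at matched loading rates. Stiffer cantilevers should be unnecessary, and any aim that requires the highest forces should retain Fgβ/SdrG.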